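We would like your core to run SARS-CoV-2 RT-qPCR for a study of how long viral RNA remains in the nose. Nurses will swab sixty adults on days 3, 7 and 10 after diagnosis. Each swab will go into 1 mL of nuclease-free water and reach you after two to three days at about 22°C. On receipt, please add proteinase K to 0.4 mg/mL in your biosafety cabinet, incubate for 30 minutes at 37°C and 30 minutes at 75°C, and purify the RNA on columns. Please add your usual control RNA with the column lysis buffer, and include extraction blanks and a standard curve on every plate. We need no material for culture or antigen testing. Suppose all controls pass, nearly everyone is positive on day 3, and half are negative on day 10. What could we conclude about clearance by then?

Passing controls would tell us that the columns recovered RNA, that the reactions were sensitive and uninhibited, and that contamination was unlikely. Nurse collection should also limit variation in sampling. But our control RNA enters with the column lysis buffer, so it says nothing about losses during the preceding days in water or the two incubations.

What would protect the viral RNA during that time? The water stops being nuclease-free as soon as a nasal swab enters it, and it ruptures cells without inactivating their RNases. RNA inside intact virions can survive reasonably well, which helps simple collection methods work early in infection. By day 10, however, much of what remains may be associated with cells, debris or damaged particles. That RNA counts toward your question, and it could be much more vulnerable over two or three days at 22°C.

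Proteinase K on receipt cannot restore what has already been cut. Without a denaturant, it also will not destroy RNases instantly, so RNA exposed during digestion and heating may suffer further loss before reaching the lysis buffer. Short PCR targets tolerate some fragmentation, but not extensive digestion.

The day 3 positives would not settle this. A hundredfold loss leaves a sample with a million copies per reaction strongly positive, while turning one with fifty copies negative. Even equal losses at every visit would therefore make clearance look earlier, and greater fragility late in infection would exaggerate that. Your result could arise from real clearance, degradation or both, and I cannot estimate their shares from these controls.

You could conclude that half had no detectable RNA after this handling, but not that half had cleared it from the nose. Since you need neither live virus nor antigen, I would collect the swabs directly into a guanidinium-based stabilizing medium compatible with our columns, replacing the water and the preliminary incubations. I am confident that this would make a day 10 negative more informative, and we should arrange it before the first participant is swabbed.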